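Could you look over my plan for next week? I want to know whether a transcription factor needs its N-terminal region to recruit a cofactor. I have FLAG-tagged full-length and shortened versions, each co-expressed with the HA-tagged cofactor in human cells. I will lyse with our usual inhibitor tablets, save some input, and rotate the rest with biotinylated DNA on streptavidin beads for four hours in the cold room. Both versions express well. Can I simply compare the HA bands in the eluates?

You first need to know that both versions survive those four hours. A deletion can expose a region that invites degradation, and ordinary tablets inhibit the proteasome poorly. The shortened protein can therefore disappear even in the cold, making the deleted region look necessary for binding. Your input, taken beforehand, would look fine.

1. Add fresh MG-132, a proteasome inhibitor, at 20 µg/mL (about 42 µM) alongside your protease and phosphatase inhibitors. This is a 1:500 dilution of a 10 mg/mL stock in DMSO.
2. Give every lysate the same treatment, including controls, and supplement the dilution and binding buffers to hold that concentration.
3. Run a pilot with MG-132 versus DMSO alone. Blot the whole reaction, beads included, for FLAG and HA at the start and end of binding.
4. Divide final signal by starting signal. Both constructs and the cofactor should give values near one. Otherwise, shorten the incubation or adjust the inhibitors, because normalization cannot rescue a bait that is mostly gone.
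5. Choose a DNA site that supports the interaction, since a factor may recruit differently as a monomer and as a dimer. A reasonable starting condition is four hours at 4 °C in 100 mM KCl, followed by three washes at the same salt concentration.
6. Measure the cofactor in every input, since each construct may change its abundance. Calculate bound cofactor divided by input cofactor, subtract that ratio for a cofactor-only control, and compare constructs at similar FLAG recovery. If inputs differ greatly, express the cofactor separately and add equal amounts.

The dose rests on thin evidence from N-terminally deleted Oct4, so let your pilot decide whether your protein needs it. MG-132 also inhibits calpains and some cathepsins, so protection would not prove that the proteasome is responsible. Nor can adding it at lysis restore protein already lost inside the cells.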